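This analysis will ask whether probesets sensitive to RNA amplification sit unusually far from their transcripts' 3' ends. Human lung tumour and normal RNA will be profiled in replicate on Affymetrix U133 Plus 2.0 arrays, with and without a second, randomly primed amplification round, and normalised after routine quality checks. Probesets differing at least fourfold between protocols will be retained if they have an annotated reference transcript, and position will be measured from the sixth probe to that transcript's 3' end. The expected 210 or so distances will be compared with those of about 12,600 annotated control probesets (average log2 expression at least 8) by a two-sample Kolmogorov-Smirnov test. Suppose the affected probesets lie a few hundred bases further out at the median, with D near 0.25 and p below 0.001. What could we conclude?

The natural reading will be that amplification-sensitive probesets tend to lie further from the 3' end than typical well-expressed probesets. A D of 0.25 means that, at the distance where the two cumulative distributions differ most, the fractions of probesets lying within that distance differ by 25 percentage points. The medians supply the direction and size of the shift.

Could setting only about 210 probesets against 12,600 create such a result by itself? A small set does give a noisier distribution, but the Kolmogorov-Smirnov test allows for both sample sizes. The effective sample size is 210 × 12,600 divided by 12,810, or about 207. That puts the critical D at roughly 0.095 for p = 0.05 and 0.14 for p = 0.001. A random draw of 210 from the controls would typically give a D near 0.06 and would essentially never reach 0.25. The large control set simply defines the reference distribution more precisely. The affected probesets are also chosen by their response to the protocol, without reference to position, so the selection does not build the shift in. There is no need to trim the controls to match.

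The direction makes mechanistic sense. The first round is anchored at the poly(A) tail, and random primers in the second start copying at internal sites. The products therefore keep the 3' end while losing upstream sequence, leaving distant probes with less target. We will report both medians, D, the p value and the cumulative curves, which will show the considerable overlap expected between the groups.

The straightforward reading holds. We would conclude that probesets sensitive to the second round sit, as a group, a few hundred bases further from their transcripts' 3' ends, consistent with product shortening, although distance alone will not predict every affected probeset.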